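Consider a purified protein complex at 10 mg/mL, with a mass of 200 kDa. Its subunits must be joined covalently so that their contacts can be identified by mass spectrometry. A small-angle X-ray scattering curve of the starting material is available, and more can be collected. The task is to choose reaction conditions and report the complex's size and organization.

The customary choice is the 1% formaldehyde used on cells, but in free solution it can join separate complexes and disorder assemblies inside 10 minutes.

To see the consequence, note that N particles of mass M give forward scattering I(0) ∝ NM². Joining them in groups of n gives (N/n)(nM)² = nNM², so apparent mass rises n-fold. Larger objects concentrate their scattering at smaller q, while disorder washes out oscillations. Neighboring residues mostly remain neighbors, however, so cross-link distances can still look correct.

It follows that the test must compare background-subtracted curves before and after reaction. Discard conditions that lift the curve below roughly 0.5 nm⁻¹ or blur its oscillations.

The chemistry likely to pass is known empirically, from a narrow range of proteins. BS³ at 1-10 mM barely alters curves for up to an hour, whereas 0.1% formaldehyde allows about 20 minutes. Therefore, begin with fresh 1 mM BS³ in amine-free buffer at pH 7.4, quench after 30 minutes with 20-50 mM Tris, pH 8, and apply the test.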